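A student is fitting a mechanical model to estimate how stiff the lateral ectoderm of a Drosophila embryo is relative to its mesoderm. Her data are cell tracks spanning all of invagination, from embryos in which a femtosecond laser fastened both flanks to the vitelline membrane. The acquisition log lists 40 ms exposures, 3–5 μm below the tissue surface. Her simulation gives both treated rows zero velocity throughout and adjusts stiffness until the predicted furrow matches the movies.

Question 1. Which logged detail threatens the stiffness estimate?

Answer. The depth does. Anchors made 2–5 μm under the surface withstand the first pull but subsequently detach. A simulation that keeps them fixed must explain the recovered movement by stretching, which can make the ectoderm seem too soft.

Question 2. How should she fit the tracks she already has?

Answer. She should build a kymograph across each row and mark when its cells resume travelling ventrally. She should impose zero velocity on that row only before this time, then lift the constraint or end the fit. Each side of each embryo needs its own time, because no measured relationship predicts release from depth. Stillness in the opening frames is no assurance, as ectoderm hardly moves then anyway.

Question 3. How could she obtain data that suit her original boundary condition?

Answer. She should place the focus where epithelium and vitelline membrane meet, tracking their curvature along each row. Those anchors persist through mesoderm invagination. Tissue can still tear away, so she should confirm attachment before fitting each embryo.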